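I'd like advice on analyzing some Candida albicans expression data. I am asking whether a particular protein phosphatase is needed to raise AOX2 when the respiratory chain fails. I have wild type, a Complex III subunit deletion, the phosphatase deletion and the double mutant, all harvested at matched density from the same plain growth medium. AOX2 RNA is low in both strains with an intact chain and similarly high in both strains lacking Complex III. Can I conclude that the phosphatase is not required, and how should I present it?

Yes, the straightforward reading holds. Retained induction can deceive when an added chemical reaches the promoter by a second route. Cyanide, for example, activates AOX2 largely through Zcf2 and so conceals the contribution of Rtg3. You stopped the chain genetically and added no inhibitor, so there is no compound whose side activity could hide a role for your phosphatase.

Go ahead with the ordinary four-strain comparison. Normalize AOX2 to stable reference transcripts and convert the values to a linear scale. Subtract the phosphatase single mutant from the double mutant to get the response without the phosphatase. Subtract wild type from the Complex III mutant to get the normal response. Divide the first difference by the second.

Plot the individual biological replicates for all four strains and give the ratio with its uncertainty. A value close to one supports saying that the phosphatase is not required for elevated AOX2 expression after loss of Complex III in this medium. You do not need an inhibitor panel to support that statement.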